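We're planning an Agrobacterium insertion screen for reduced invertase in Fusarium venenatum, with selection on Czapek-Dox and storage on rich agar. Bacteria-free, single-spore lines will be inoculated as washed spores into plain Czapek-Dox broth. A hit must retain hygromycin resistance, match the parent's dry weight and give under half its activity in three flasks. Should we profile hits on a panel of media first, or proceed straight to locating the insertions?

Best answer: Screens like this often rely on the selection plate as proof that a strain needs no supplements. That is weak proof, because cells in a crowd may live off their neighbours. Nutritional mutants can come through, possibly fed by bacteria and untransformed hyphae, and then become hits by failing to grow in the assay.

For that to mislead you, though, the low activity has to come from poor growth. Your definition of a hit requires normal dry weight, reached by a pure culture from washed spores in unsupplemented minimal broth. A starving auxotroph can't meet it, however many are sitting in the collection.

Skip the media panel and locate the insertions. As in any insertion screen, tie each gene to the phenotype by complementation or a fresh deletion.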